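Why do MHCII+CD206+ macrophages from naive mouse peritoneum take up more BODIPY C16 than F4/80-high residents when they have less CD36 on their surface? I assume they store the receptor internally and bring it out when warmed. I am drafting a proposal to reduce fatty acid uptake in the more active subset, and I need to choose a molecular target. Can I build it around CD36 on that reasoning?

The reversal is real, but its cause is unsettled, so you cannot yet choose CD36 on that basis. An internal store is one possibility, and surface CD36 on the MHCII+ cells does seem to rise within 20 minutes at 37 °C. They could also be accumulating the dye by a route that does not involve CD36. Nor has warming been shown to put the staining in the right order.

Plan around MHCII+CD206+ cells as the higher-uptake subset, and use uptake itself as your endpoint, since that measurement works under either explanation. To assign the uptake to CD36, you need blockade or deletion.

Compare CD36-blocked cells with control-treated cells, or knockout cells with wild type. Incubate with 5 µM BODIPY C16 and 0.5 mM BSA in RPMI for 20 minutes at 37 °C, wash cold, stain the subsets, and acquire immediately. Subtract each subset's dye-free background. If disabling CD36 substantially lowers uptake in the MHCII+ cells, make it your target. If uptake persists despite effective blockade or deletion, direct the proposal at other routes.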